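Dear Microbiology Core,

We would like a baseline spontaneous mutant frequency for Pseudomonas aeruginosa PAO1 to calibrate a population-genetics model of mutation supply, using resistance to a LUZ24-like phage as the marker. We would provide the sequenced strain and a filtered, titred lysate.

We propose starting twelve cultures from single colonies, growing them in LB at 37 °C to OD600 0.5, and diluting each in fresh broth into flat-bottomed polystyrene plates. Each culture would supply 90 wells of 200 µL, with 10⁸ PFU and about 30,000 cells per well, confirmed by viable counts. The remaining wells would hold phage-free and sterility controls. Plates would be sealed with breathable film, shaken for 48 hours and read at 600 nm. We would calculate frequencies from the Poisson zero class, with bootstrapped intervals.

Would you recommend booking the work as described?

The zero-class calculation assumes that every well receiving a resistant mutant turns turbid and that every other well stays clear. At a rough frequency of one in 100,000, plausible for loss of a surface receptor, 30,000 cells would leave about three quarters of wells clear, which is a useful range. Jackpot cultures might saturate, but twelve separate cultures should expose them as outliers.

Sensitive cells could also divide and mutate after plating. Preventing that requires prompt killing, so does this phage actually clear PAO1 in LB? Over 3,000 phage per cell helps only if the cells display enough receptor, and surface composition changes with medium and growth phase. Reasoning goes no further than that. Experiments with LUZ24-like phages, though few so far, indicate that exponential PAO1 in LB can carry little of their receptor, the polysaccharide Psl, and keep growing even while the phage multiplies. In acetate minimal medium, the same phages can clear the culture. Your wells could therefore turn turbid without receiving a mutant, inflating the frequency or leaving no zero class.

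The planned controls would all pass. Phage-free wells would grow, sterility wells would stay clear, and viable counts would confirm the inoculum, but none of these tests killing. The titre shows only that the phage is infectious under the titration conditions, and twelve cultures would share the same bias.

I would not book it as described. Results vary between laboratories, so first compare 24-hour growth curves in LB and in MOPS medium with 20 mM acetate, calcium and iron, using 10⁵ CFU/mL with and without phage at a multiplicity of one. Then use the medium that gives visible clearing, probably the minimal one, from preculture through the 48-hour selection.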